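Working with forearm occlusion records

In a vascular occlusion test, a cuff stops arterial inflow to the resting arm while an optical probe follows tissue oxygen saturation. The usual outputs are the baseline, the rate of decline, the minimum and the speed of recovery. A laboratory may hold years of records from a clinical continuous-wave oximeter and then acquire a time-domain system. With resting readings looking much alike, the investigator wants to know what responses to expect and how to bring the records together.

Establish the expected response separately for each instrument. On healthy brachioradialis, with 2.5 cm separation and about 4 mm of fat, a time-domain reading typically starts near 70% and loses about 4 points each minute, reaching roughly 58% at three minutes. A clinical continuous-wave reading may fall two to three times as fast. Sampling volume and processing both shape the signal, so neither penetration depth nor muscle oxygen consumption reliably predicts the displayed slope.

Before combining records, measure some volunteers with both devices on the same muscle, confirming occlusion by loss of the distal pulse. Fit the first minute of decline and the recovery from release to baseline. Then plot the difference between devices against their mean across the whole test. A small average difference can conceal large disagreement that changes with saturation. No fixed offset repairs this, and such records should be analyzed separately. Inspect minima and overshoots for clipping at the monitor's limits.

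Evidence covers few instruments. It does not show which type is more accurate, or that every continuous-wave model reads steeper.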